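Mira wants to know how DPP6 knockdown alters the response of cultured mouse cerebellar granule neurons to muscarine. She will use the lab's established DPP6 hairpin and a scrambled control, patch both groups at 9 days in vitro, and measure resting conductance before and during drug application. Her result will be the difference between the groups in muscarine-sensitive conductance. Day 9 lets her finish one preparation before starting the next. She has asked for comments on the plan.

The detail that stands out is day 9. At 8–10 days these neurons are still changing electrically, and DPP6 knockdown alters their resting conductance much less than it does at about two weeks. Mira will be measuring muscarine's action on that very conductance, so a small difference between her groups could lead her to dismiss DPP6 too soon. Her scrambled control is necessary and may reveal an early effect, but it cannot tell her how large the effect becomes.

The weak early effect probably reflects electrical immaturity, although older cultures have also had more time to lose the protein. She can fix the schedule without settling that question, since either account favours waiting.

A workable window is 14–18 days, when the cells fire strongly and repetitively. She should record both groups on the same days and confirm before adding drug that the knockdown cells are depolarised, have higher input resistance and need less current to fire. She can then compare their muscarine responses as planned. I recommend moving the recordings to days 14–18.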